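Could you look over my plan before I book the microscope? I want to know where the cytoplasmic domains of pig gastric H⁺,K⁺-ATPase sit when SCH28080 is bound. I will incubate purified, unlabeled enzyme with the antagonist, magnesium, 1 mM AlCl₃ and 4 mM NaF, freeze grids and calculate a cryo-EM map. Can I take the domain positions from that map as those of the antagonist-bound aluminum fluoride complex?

Yes, that mixture is suitable for structural work. It causes trouble when the gastric pump is labeled with FITC and followed by fluorescence, where it produces a large drop that is unlikely to be a faithful report of conformation. Your enzyme carries no dye, and you will locate the domains directly from density, so the ordinary workflow applies.

1. Check that the preparation is active and gives a clean size-exclusion peak. Damaged or aggregated particles will waste microscope time.

2. Incubate it with magnesium, your aluminum fluoride mixture and saturating SCH28080. In a parallel aliquot without antagonist, confirm that aluminum fluoride inhibits the enzyme, since SCH28080 would inhibit it anyway.

3. Keep the ligands present through to freezing. Screen the grids for thin ice, well-separated particles and a good spread of orientations.

4. Collect the data and classify the particles in three dimensions before final refinement, so that different domain arrangements are not averaged together.

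5. Examine the local resolution, then fit the actuator, phosphorylation and nucleotide-binding domains as separate rigid bodies. Refine further where the density supports it.

6. Look for the analog beside the catalytic aspartate and for the antagonist in the luminal cavity. Model each only in as much detail as the map allows.

7. Superimpose your model on reference structures using a consistent part of the protein, and measure the rotations and displacements of the domains.

Your description of the complex is the right one. The antagonist can influence the conformation, so its name belongs in the figure legends and the deposition along with that of the analog.

Keep the 1 mM AlCl₃ and 4 mM NaF, book the session, and report the domain positions as those of the SCH28080-bound aluminum fluoride complex.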